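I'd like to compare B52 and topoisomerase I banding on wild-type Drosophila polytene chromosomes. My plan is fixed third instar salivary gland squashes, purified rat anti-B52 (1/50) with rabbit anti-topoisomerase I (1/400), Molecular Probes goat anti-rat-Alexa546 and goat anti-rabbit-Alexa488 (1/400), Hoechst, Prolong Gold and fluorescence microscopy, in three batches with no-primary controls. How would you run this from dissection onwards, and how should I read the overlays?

Until the fixative arrives, the gland is alive and responding to you. Warmth or oxygen starvation can start a heat-shock response within minutes, drawing both proteins to the same few puffs. A quick dissection at around 20 °C gives little opportunity for this, and prominent puffs at 87A and 87C would expose it. Once fixed, the proteins cannot relocate, and crosslinking first limits their extraction by acid.

During staining, a secondary could bind the wrong primary and paint one protein in both colours. That binding would have to rival the real signal, which is unlikely with rat and rabbit primaries and cross-adsorbed secondaries. No-primary slides cannot show it, so check the vial specifications and stain once with each primary alone plus both secondaries. This also tests bleed-through.

I would take uncrowded wandering larvae and dissect one at a time in saline, reaching fixative within two or three minutes. As a starting point, fix for about a minute in 3.7% formaldehyde with 1% Triton in PBS, then for two minutes in 45% acetic acid with formaldehyde. Squash on polylysine slides, freeze in liquid nitrogen, flick off the coverslip and transfer to PBS. Keeping the spreads wet, block in BSA for an hour and apply your primaries overnight at 4 °C. Wash, apply secondaries for an hour or two in darkness, wash again, add Hoechst and mount. After curing, image the channels sequentially without saturation.

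Your plan should work, and I expect substantial overlap at puffs and Hoechst-faint interbands, with proportions varying between sites. Read the separate channels and intensity traces along the arms, because yellow depends on display settings. Coincident peaks mean that the proteins occupy the same chromosomal region, which may contain several genes, without establishing contact or recruitment.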